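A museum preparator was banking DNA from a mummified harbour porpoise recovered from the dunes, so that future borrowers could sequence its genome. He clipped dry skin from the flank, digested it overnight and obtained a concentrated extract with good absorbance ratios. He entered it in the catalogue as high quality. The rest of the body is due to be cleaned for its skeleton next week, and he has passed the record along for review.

The catalogue entry claims more than he measured. Concentration and absorbance describe how much DNA there is and how clean it is, but borrowers will also need to know its length. Skin that has lain in the open can look sound and extract well while its DNA is badly fragmented. Muscle inside a dried body is shielded and may preserve longer molecules.

The urgent step is to save that muscle before cleaning destroys it. He should cut deep into the back, below and behind the dorsal fin, and store the pieces in bags at −20 °C with no ethanol. Muscle yields are low and erratic, so he should bank several extractions' worth. Spare skin belongs in 96% ethanol.

This advice rests on limited evidence from dolphins, and laboratories disagree, so he should test it on this porpoise. He can digest some muscle for about 1.5 hours, finish the extraction and run it beside the skin DNA on an agarose gel. The record should then list integrity, quantity and purity separately for each tissue.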